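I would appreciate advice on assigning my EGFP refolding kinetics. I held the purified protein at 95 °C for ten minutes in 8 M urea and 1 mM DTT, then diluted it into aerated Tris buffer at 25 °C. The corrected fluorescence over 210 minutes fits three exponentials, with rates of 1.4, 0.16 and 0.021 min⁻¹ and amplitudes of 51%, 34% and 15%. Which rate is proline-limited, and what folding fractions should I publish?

Your 0.021 min⁻¹ phase sits right where GFP chromophore maturation is expected. Even without deliberate chromophore reduction, immature molecules can apparently refold and then oxidize. Repeat the denaturation with 5 mM dithionite, dilute into aerated Tris lacking dithionite, and fit one exponential. If that rate agrees with your slowest within uncertainty, list the 15% separately as inferred maturation. Your folding fractions become 51/85 and 34/85, or 60% and 40%, and the conventional proline assignment goes to 0.16 min⁻¹. Choosing the slowest phase would understate that rate roughly eightfold.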